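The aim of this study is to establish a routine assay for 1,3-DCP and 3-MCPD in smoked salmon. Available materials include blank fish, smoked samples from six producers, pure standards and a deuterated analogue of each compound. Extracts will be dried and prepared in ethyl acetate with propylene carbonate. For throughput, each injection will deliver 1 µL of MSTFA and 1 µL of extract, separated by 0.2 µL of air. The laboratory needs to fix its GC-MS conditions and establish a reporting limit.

Inlet temperature will be settled first. The conventional 200–250 °C is far above MSTFA's boiling point of about 130 °C and probably removes the reagent before it has fully reacted. We expect the best response near 100 °C, but interlaboratory experience is inconsistent, so this will be verified locally.

Standards will be injected four times each at 50, 80, 100, 120, 160 and 250 °C, with 60 seconds splitless. The reference will be equal volumes of standard and MSTFA, heated unpierced at 70 °C for 60 minutes. Apparent yield will equal co-injection area divided by reference area, corrected to equal injected amounts. Ratios to the analogues will not guide selection, because they cancel the effect.

Even the best constant temperature is likely to yield under half. If programming is available, we will also test 60 to 250 °C at 2 °C/s with 120 seconds splitless, anticipating half or more. The limiting analyte's yield and precision will decide.

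Analogues will be added before extraction, and calibrants will be injected identically. Salmon spikes will confirm the reporting limit, and blanks will follow high standards.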